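Filtering seawater is supposed to gather its microbes so that we can see who lives there. But roughly a tenth of coastal bacteria can pass through a standard filter, and they're especially small types. What you catch is therefore a different community from what you poured in. Any collection step can do this, if some kinds are easier to collect than others.

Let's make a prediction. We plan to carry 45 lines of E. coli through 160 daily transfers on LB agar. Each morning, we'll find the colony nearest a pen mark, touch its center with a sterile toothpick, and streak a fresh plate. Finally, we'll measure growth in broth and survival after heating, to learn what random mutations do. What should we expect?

Ask who gets left behind. Only one region is ever collected, and when regions differ, the sample shifts toward that region's inhabitants. The toothpick is our filter, sorting by position instead of size, and the rim is what escapes. The starved center probably favors survivors over fast growers. So expect a growth decline larger than whole-colony sampling would give, which we might blame entirely on mutation. At sea, you can refilter to assess the loss. We breed from our catch, so we need to get each collection right.

Touching the center is an act of selection, and it makes lines slower and more stress tolerant than touching the edge. Keep the pen mark, but lift that whole colony, rim and all, at the same age each day. Vortex it in a milliliter of sterile phosphate-buffered saline until it's evenly dispersed, and streak straight from the mixture.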